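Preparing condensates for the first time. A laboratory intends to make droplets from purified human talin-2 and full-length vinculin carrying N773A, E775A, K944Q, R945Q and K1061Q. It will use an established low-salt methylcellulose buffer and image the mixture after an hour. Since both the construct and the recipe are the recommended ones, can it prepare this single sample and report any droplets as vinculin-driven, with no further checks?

A hasty report could credit vinculin for droplets caused by nonspecific condensation or already-open talin. Salt, including any carried over from stocks, can itself open talin.

The construct is dependable. It disrupts both head–tail contacts and gives micrometre-sized droplets with talin-2 under these conditions, where wild type, one-contact mutants and the D1 fragment give none. Attributing droplets to it still takes two negative controls at matched salt: wild type, and the five-mutation protein plus A50I, which blocks talin binding. Run both alongside the sample, and report vinculin-driven condensation when they remain clear.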